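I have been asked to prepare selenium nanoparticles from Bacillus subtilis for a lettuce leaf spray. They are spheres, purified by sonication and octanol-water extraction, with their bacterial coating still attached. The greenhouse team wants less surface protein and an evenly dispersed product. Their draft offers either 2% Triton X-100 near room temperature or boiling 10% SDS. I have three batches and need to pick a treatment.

The coating is the bacteria's own, and that catches my attention. Such caps are rich in lipid, so protein alone will tell me little about dispersal. Triton could fail the team twice, leaving most of the protein while clumping the spheres more than SDS does. Which molecules leave probably matters more than the total removed.

Boiling SDS should take off most protein, but I cannot promise that size will hold. It sometimes does, and sometimes grows with each further loss of cap, even in particles from one strain. No one knows why.

I will split each batch into a control, a Triton portion held at 27°C for 20 minutes, and SDS portions boiled for 0, 10 and 30 minutes. After two water washes, I will assay particle-bound protein, lipid and carbohydrate per dry milligram. Separately, I will measure diameter, polydispersity and zeta potential, then look across several electron micrographs for clumps.

Other groups have had mixed outcomes, so I need this check before choosing. Stability in storage will need its own test.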